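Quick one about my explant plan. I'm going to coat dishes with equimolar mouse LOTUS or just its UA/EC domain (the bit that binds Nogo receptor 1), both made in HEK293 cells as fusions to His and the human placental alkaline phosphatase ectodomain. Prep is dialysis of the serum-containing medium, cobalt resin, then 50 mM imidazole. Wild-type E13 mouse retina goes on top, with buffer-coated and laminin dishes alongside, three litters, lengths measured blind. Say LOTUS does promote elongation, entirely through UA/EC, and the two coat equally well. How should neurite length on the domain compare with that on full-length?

Both proteins go down at the same molar density, so each dish offers the axons the same number of UA/EC sites, and on your assumption the rest of LOTUS adds nothing. Could the bulky His-alkaline phosphatase tag support some growth itself? Even if it did, there is one copy on each molecule in both coatings, so it would lift both about equally. It could only matter when working out how much of the gain over buffer belongs to LOTUS, and you have already granted that LOTUS is active. Neurites on UA/EC should therefore be about as long as those on full-length LOTUS, within explant-to-explant scatter, with both longer than on buffer.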